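Swapping serine for alanine is meant to test whether phosphorylation activates an enzyme. At one site in phospholipase D1, the swap reportedly kills resting activity too, for unknown reasons, whereas glutamine spares it. Repeating the alanine experiment would only make an exaggerated effect more precise, as with any control that breaks what it should preserve.

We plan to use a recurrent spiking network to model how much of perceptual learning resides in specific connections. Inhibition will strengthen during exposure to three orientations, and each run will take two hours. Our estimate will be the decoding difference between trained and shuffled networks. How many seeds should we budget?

Sample size depends on the comparison, and this one assumes that the altered system otherwise works normally. If it doesn't, every replicate carries the same bias. Shuffling resembles alanine in pattern, though not in mechanism: it can strip inhibition from strongly driven neurons, probably disrupting the stable firing that corresponds to resting activity. The contribution of connections would come out too large.

No number of shuffled collapses shows that learning required specific connectivity. Give each seed a never-trained control, drawn from the initial distribution, with inhibition scaled to that seed's final excitation/inhibition balance and plasticity disabled. Check its firing statistics against the trained network's before refitting readouts. It can recover nearly all the gain, so the difference you need to resolve may be small. Pilot a handful of seeds, and set the budget from the spread of trained-minus-matched accuracy and the smallest difference that matters.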